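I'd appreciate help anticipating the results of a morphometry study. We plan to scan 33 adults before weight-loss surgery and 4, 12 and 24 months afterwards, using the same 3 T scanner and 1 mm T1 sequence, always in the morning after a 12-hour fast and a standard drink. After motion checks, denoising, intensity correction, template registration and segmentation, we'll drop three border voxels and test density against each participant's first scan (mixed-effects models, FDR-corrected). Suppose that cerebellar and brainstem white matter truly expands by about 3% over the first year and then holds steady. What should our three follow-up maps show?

It helps to start with what density responds to. Segmentation assigns tissue probabilities from T1 contrast, while nonlinear registration absorbs size differences into the warp. In volume-preserving morphometry, multiplying by the Jacobian puts those differences back, so expansion appears as higher density even after border voxels are dropped. I am assuming your density maps include this usual step. Do confirm it, because unmodulated probabilities are already near their ceiling inside white matter and would show little of the expansion.

Could repeat scanning give the same picture if nothing grew? Familiarity does not enlarge white matter, although it might reduce motion, which you already check. Scanner drift would need to produce about 1% of linear scaling to mimic a 3% volume gain, and it would have to favour these structures and stop after a year. Drift on a maintained scanner is usually well below that and more global. With fasting, hydration and time of day also standardised, I would expect repetition alone to give nearly empty maps.

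Weight loss could also change how the head and neck sit in the coil, altering shading and distortion near the brainstem. Intensity correction and the scanner's gradient distortion correction should leave a residual well below your supposed effect, mostly at the edges that you exclude.

You should therefore see increased cerebellar and brainstem white matter density relative to baseline, building and then persisting. At 4 months, expect a smaller, patchier increase, roughly 1% if growth is linear and more if it tracks early weight loss, which may only partly survive FDR correction. At 12 months, expect a clear increase approaching 3%. The 24-month map should look much the same, because it is also compared with the first scan, although dropout could shrink the significant area. The plateau would appear as little or no difference in a direct 24-versus-12-month contrast.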